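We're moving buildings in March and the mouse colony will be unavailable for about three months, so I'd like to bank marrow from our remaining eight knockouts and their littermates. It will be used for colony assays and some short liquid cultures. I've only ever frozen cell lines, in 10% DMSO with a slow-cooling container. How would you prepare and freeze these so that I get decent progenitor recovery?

Your cell line method will work well, as mouse progenitors tolerate freezing. Flush femurs and tibias into cold IMDM with 2% FBS, pass through a 70 µm strainer and count. Freeze whole marrow from each mouse separately, skipping red cell lysis and lineage depletion to spare the cells.

Spin at 300 g for 5 minutes and resuspend in cold 90% FBS with 10% DMSO, at about 10 million cells per 1 ml vial. Expect four or five vials per mouse, or more if you add the hips. Get them promptly into the slow-cooling container at −80°C, then into liquid nitrogen the next day. Process knockouts and littermates together.

Thaw quickly at 37°C, add 10 ml of warm medium with 10% FBS dropwise, and spin out the DMSO. DNase I at 100 µg/ml helps prevent clumping. Granulocytes mostly die, so don't be alarmed by a sizeable drop in cell count. That also changes colony frequency per live cell, so compare frozen only with frozen. Plate methylcellulose the same day, trying 20,000 and 50,000 live cells per dish, and start liquid cultures straight in cytokines.

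Before committing all eight, freeze one pair and compare colonies before and after thawing, in case the knockout recovers worse. For the move, split each mouse's vials between two tanks or dry shippers.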